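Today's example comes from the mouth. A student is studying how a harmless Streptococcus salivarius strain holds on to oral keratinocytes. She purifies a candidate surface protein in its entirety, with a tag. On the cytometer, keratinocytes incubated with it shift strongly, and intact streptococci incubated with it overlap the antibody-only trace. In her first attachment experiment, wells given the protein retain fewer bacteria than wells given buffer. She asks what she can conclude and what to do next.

Before we interpret those wells, ask what the added protein can stick to. If it can grip both a bacterium and a host cell, it may fasten them together, sometimes so effectively that adhesion goes up. In that situation we would need a fragment that grips only the host. Now look at her cytometry. The streptococci do not pick up the protein. She already has a suitable competitor, so she should keep using it and read the decrease in the usual way.

Let us walk through the rest. First, she sets up a dose series, say 0.1, 1 and 10 micrograms per millilitre. Beside it she runs an irrelevant protein at the same concentrations, because buffer alone cannot tell her whether any protein would have had that effect.

Second, she adds bacteria and protein together and waits an hour. She washes every well the same way and counts the bacteria remaining per keratinocyte, repeating the experiment with fresh cultures.

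Third, she checks whether binding to the keratinocytes has levelled off at her top dose. If it has not, she goes higher, since unoccupied sites would make her underestimate the effect.

Fourth comes the arithmetic. She divides each treated count by its irrelevant-protein control to get R. Percent inhibition is 100 × (1 − R), so a ratio of one half would mean fifty percent inhibition.

What may she claim if the decrease is specific and grows with dose? She may say that her protein blocks sites the bacteria use for attachment. If some bacteria remain at saturation, other adhesins may be holding them. And because a related protein could use the very same sites, her last step, if the strain permits it, is to delete the gene, measure attachment, and put the gene back to see whether any loss is reversed.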